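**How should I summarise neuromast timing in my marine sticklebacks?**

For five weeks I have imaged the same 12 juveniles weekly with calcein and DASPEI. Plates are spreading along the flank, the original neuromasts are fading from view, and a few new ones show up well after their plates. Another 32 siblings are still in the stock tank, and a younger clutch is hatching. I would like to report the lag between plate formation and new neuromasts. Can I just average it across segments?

**Best answer**

Hold off, because that lag may come from the staining. DASPEI has been reported to lose reliability when reused on the same stickleback, and missed neuromasts would lengthen your estimate. A plate's original neuromast also normally disappears from view, so dye failure can look convincingly like development.

Keep your plate records and continue those 12 with calcein only. Rebuild the neuromast series from unstained fish:

1. Take about four weekly, using the younger clutch to cover everything from hatching onward and the stock fish to reach full plating.
2. Stain with 0.2% calcein for 10 minutes and wash twice.
3. One or two days later, use 0.025% DASPEI for 15 minutes. Rinse, image and retire each fish.
4. Score every segment for any calcification, and its neuromasts as absent, midline only or off the midline.
5. Rank fish by plate count and tabulate plate presence against neuromast pattern.

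You will get an order of events across fish, though no individual lags. The caution is anecdotal and experience elsewhere is mixed, so compare your existing counts with once-stained siblings at the same plate counts.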